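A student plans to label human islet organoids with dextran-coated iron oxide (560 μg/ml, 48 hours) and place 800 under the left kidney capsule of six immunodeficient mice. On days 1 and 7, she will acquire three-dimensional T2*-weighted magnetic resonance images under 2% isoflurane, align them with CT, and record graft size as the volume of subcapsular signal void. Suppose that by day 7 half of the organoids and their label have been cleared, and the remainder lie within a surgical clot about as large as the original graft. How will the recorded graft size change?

The important detail is that the surviving organoids sit in a clot. A T2*-weighted image goes dark wherever the local magnetic field is uneven, and it does not identify what caused the disturbance. Could the animal's own iron therefore be counted as graft?

The ordinary iron in kidney and organoid cells is too dilute to make a comparable focal void. Clotted blood is different. Packed red cells contain roughly 1 mg of iron per millilitre, and their haemoglobin becomes paramagnetic as it loses oxygen and oxidises to methaemoglobin. By day 7, macrophages are also beginning to deposit haemosiderin. These products darken T2*-weighted images, and here they occupy the same site and about the same volume as the original graft. Some parts of a clot can brighten as red cells lyse, but the remaining label scattered through it will tend to keep those dark too.

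Void volume is also a poor measure of the amount of label. Once a voxel has lost its signal, more iron cannot darken it further, and the darkness blooms beyond the particles themselves. Alignment with CT locates the void but does not resolve either ambiguity.

The recorded size will therefore probably stay near its day 1 value, and could even increase, although half the graft has gone. To detect that loss, she should measure the tracer by magnetic particle imaging, to which blood products contribute negligibly, and confirm surviving tissue by histology.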